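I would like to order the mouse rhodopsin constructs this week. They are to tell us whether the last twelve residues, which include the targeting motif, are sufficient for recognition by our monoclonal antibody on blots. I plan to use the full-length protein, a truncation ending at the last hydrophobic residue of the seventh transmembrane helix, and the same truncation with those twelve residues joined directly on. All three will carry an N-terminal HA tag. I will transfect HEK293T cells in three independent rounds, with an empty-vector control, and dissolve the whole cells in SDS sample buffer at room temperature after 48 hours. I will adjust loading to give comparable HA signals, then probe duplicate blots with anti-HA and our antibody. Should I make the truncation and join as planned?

Cutting at the end of the seventh transmembrane helix removes more than the targeting motif. You also lose the short eighth helix and the palmitoylated cysteines that anchor it, and adding back twelve residues will not restore them. Both shortened proteins may therefore fold poorly and remain in the endoplasmic reticulum. That would seriously confuse a trafficking experiment, but does it affect what you will see on a blot?

I think it matters very little. You are dissolving whole cells in SDS, so protein retained inside is collected along with protein at the surface. Lower expression will show in the HA signal, for which you are adjusting the loading. Rhodopsin tends to aggregate, especially when boiled, but you are working at room temperature, and the HA blot will show where any oligomers or differently glycosylated forms run. A missing protein is thus unlikely to be mistaken for a missing epitope.

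The direct join puts the twelve residues close to the membrane, where an antibody might struggle to reach them in an intact cell. After SDS treatment and transfer, that bilayer is gone. Your tag is also at the other end, leaving the natural carboxyl terminus free in case the antibody needs it. The junction could in principle create a new binding site, but an accidental match to a monoclonal antibody is remote.

Your comparisons cover the remaining alternatives. Empty vector reveals binding to HEK293T proteins, full-length rhodopsin shows that the antibody works, and the plain truncation shows whether it recognizes the rest of the receptor. If binding disappears with the truncation and returns with the twelve residues, they are sufficient to restore recognition in that setting. If it does not return despite a good HA signal, the epitope probably includes some of the deleted sequence.

I cannot tell you which result you will get, but I am confident that the design can answer your question. Make the truncation and the join as planned, and order them this week.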